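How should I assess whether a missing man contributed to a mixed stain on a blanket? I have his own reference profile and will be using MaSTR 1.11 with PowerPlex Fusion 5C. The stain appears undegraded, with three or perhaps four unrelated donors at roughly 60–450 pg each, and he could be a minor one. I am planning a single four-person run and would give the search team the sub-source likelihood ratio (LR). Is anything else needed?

Give the team the Overall LR, which appears as "sub-sub-source". Despite that name, it addresses whether he contributed at all: it tests him in one position across all loci, repeats that for each position, and averages the results. The "sub-source" figure is the Simple LR, which is higher because it leaves position out.

If the blanket holds three people's DNA, your planned run would give an absent man a Simple LR of roughly ten thousand up to tens of billions, and could misdirect the search. His Overall LR would be around 1 at most. A true donor would retain strong Overall support.

Work in this order.

1. Take a mixture whose donors you know, and model it with the right number and with one extra. Record Simple and Overall for the donors and several people who are absent.

2. At both settings, compare a large set of simulated non-contributors. The fraction scoring at least x should not exceed about 1/x, which means about one per thousand at an LR of 1,000.

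3. If only Simple raises absent people well above 1, carry on with Overall. If both do, look into the model before touching the case. If neither does, check your version's LR definitions and test more mixtures.

4. Analyse the blanket with three contributors and again with four. The second analysis adds about 3–30 minutes. Its payoff on evidence of unknown composition hasn't been confirmed, but it is the first thing to try.

Do not rely on the three-person run alone. If four contributed and none is entered as known, Overall puts most minor or equal donors below 1, and he may be one of them. Nor is entering a known minor donor a cure for undercounting, since both LRs can then reject even the biggest contributor.

Report Overall at both counts. If they agree, give that conclusion. If they disagree, tell the team plainly that the evidence for his DNA being on the blanket depends on how many people contributed.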